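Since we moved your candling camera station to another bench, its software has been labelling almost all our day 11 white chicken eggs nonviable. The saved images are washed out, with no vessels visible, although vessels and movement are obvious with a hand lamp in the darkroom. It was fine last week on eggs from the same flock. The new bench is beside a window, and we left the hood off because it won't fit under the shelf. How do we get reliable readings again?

Daylight from the window is almost certainly washing out the images now that the hood is off. The software can't see vessels, so it calls the eggs nonviable. Refit the hood, either by moving the station back or to a bench with enough headroom, or by raising the shelf.

If it has to stay where it is, build a lower enclosure from matt black board or blackout cloth, covering the camera and egg while leaving the lamp's vents clear. A blind alone usually leaks too much light for consistent readings.

To confirm the fix, take an image with the candling lamp off, which should be almost black. Then run about ten eggs you've confirmed alive with the hand lamp, plus a few clear ones, at the sunniest time of day. Vessels should look as they did in last week's images.

If the pictures are still pale with the light excluded, restore last week's exposure and gain if they have changed, and repeat any calibration with the hood on. Check also that the move hasn't shifted the lamp or egg holder, letting light spill around the shell into the lens.

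Until it passes, candle by hand in the darkroom. Don't discard any eggs on readings taken since the move, and keep those flagged in the incubator until you've rechecked them.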